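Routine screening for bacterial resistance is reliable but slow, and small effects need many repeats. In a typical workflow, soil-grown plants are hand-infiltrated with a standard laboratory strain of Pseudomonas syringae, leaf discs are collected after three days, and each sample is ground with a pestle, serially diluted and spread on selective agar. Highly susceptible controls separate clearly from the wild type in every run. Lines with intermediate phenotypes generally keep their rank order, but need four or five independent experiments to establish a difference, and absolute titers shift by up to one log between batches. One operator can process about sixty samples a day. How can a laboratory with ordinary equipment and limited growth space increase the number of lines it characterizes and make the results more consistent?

The biggest gain will come from moving grinding and plating into a 96-well format, and treating each experiment as a block with its own controls. A one-log shift between batches is ordinary, and matters little when comparisons are made within batches.

1. Replace the pestle. Pool two to four discs per plant in tubes or deep-well plates with steel beads and 10 mM magnesium chloride, and use a bead mill or paint shaker. Without one, shake discs for an hour at 28°C in the same solution with 0.01% Silwet, after validating against grinding.

2. Dilute with a multichannel pipette and spot 10 microliters of each dilution on well-dried square plates. Photograph them while colonies are still small. Together, these changes should at least double processing capacity.

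3. Standardize the inoculum. Use fresh cultures of the same age, infiltrate at OD 0.0002 to 0.001, and check the dose by plating. Try day two sampling once, since intermediate lines may separate better before growth plateaus.

4. Control the plants. Fix age, leaf position, watering and inoculation time, and pay particular attention to humidity after infiltration, which strongly affects titers.

5. Randomize within trays, each containing wild type and a susceptible control. Use six to eight plants per line, and extra wild type because every comparison depends on it.

6. Analyze log counts from all experiments together, with genotype, experiment and their interaction in the model, and the plant as the sampling unit. This recovers power lost by testing each run separately.

7. Screen in two stages. Test everything twice with four plants, then give promising lines three full experiments.

If infiltration or space becomes limiting, flood inoculation of plate-grown seedlings is compact, though it also measures entry and may rank lines differently. With a plate luminometer, a lux-tagged strain removes most plating, at the cost of sensitivity at low titers. Validate either on a few known intermediate lines before switching.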